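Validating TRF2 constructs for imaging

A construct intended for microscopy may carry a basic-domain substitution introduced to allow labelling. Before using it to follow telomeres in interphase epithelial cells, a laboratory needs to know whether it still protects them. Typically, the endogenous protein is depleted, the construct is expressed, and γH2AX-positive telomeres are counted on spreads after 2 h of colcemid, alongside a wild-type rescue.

Judge interphase protection by counting telomeric foci in untreated nuclei for every construct. Spreads are a valid substitute only while mitotic deprotection retains its delay of roughly four hours, which one altered residue can apparently reduce. Establish that depletion increases nuclear foci and wild-type rescue reverses this. Then subtract the rescue mean from the construct mean, separately for nuclei and spreads. Extra nuclear foci reveal an interphase defect, whereas an excess confined to spreads indicates accelerated mitotic deprotection. Few alleles have been characterised, so test each in the cells to be imaged.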